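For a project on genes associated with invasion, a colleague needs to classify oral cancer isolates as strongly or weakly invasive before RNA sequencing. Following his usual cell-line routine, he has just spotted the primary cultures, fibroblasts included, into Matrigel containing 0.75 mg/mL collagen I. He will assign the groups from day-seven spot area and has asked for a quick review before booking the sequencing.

These plates risk sorting the isolates by fibroblast contractility. Dense fibroblasts can pull a collagen-containing gel apart in around five days, so an invasive isolate could measure small and enter the wrong sequencing group. Reducing the collagen is no assured cure.

He should reseed in collagen-free Matrigel at 4 mg/mL and elicit invasion with complete Endothelial Cell Growth Medium 2, diluted with an equal volume of fibroblast-conditioned medium. As this alternative is only lightly tested, he should verify that each isolate's gel remains unretracted on day seven before assigning any labels.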